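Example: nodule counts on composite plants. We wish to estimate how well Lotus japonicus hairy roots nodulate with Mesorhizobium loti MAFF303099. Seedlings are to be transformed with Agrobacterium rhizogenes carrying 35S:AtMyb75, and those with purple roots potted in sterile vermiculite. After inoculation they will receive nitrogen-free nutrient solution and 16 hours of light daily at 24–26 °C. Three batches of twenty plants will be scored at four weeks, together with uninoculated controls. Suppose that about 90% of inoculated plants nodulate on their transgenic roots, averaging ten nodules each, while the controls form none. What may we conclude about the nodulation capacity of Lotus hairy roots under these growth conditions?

The bare controls indicate that the nodules result from the inoculum, and that neither stray rhizobia nor transformation itself is producing them. Purple colour identifies the transgenic roots, so nodules on untransformed roots do not inflate the count. About 54 of 60 plants nodulated, giving a rough 95% confidence interval of 80–96% if the batches behave similarly.

One might wonder about the marker, since AtMyb75 drives anthocyanin production and related flavonoids take part in signalling to rhizobia. To mislead us, it would have to suppress or stimulate nodulation substantially. The likelier direction is suppression, through diversion of precursors, yet nine plants in ten nodulate, leaving little room for a hidden loss. Ten nodules per plant is also an ordinary number for Lotus at four weeks, and the shoot's feedback control of nodule number makes a large artificial increase unlikely. A small effect on the count would leave the conclusion unchanged.

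We may conclude that Lotus hairy roots nodulate readily with M. loti MAFF303099 under these conditions. About 90% of composite plants can be expected to form nodules on their transgenic roots, averaging roughly ten each at four weeks, which makes this a suitable system for nodulation experiments.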